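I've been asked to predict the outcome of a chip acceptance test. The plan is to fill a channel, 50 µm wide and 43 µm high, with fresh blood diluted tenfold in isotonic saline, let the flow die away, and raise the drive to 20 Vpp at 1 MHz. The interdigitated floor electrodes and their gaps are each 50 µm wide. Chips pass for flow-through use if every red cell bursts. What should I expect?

Osmotic bursting is the first worry that comes to mind, but the diluent is isotonic, so I can leave that aside.

What bothers me is that we would be judging a field full of peaks and troughs using particles that can slide between them. If the field pushes particles down into the troughs, then turning it on also removes them from danger. Only some other motion would keep bringing them back to the peaks.

Here the peaks are the electrode edges, the troughs are the electrode centres, and the push is negative dielectrophoresis. The other motion would have been the flow. So I expect intact cells lined up on the centres, even at a voltage that lyses all of them when they are moving. We would fail good chips. If I left the power on until something happened, I might simply be watching red cells rupture from heat near 55 °C.

I'll rewrite the test around continuous pumping. I'll start at 10 µL/hr, roughly 1.3 mm/s, confirm that cells come out, and apply 20 Vpp. After several transit times, a good chip should show cells entering, none leaving and none collecting on the array, with cells returning at switch-off. I'll keep runs short, reject any with the outlet approaching 50 °C, and count the effluent. Then I'll come down 1 V at a time until survivors show, repeat at faster flows, and state the acceptance voltage for each speed.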